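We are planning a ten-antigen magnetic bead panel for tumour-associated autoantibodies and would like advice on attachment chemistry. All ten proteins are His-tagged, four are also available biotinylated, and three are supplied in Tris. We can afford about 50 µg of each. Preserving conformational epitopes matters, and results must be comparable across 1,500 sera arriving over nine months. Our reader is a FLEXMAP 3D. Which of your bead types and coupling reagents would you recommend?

I would use MagPlex carboxylated magnetic microspheres, one region per antigen, coupled with EDC and Sulfo-NHS, which are supplied in the xMAP Antibody Coupling Kit. Covalent attachment suits a nine-month study and usually preserves enough conformational epitopes. Keep MagPlex-Avidin as the alternative for any of the four biotinylated proteins that perform poorly when coupled directly.

1. Exchange the three Tris proteins into PBS using small spin desalting columns, because Tris competes in the coupling reaction. Remeasure their concentrations afterwards.

2. Titrate each antigen in a small pilot at about 1, 2.5 and 5 µg per million beads. Activate for 20 minutes in phosphate at pH 6.2, wash, and couple for two hours in 50 mM MES at pH 5 to 6. Try PBS for acid-sensitive proteins.

3. Compare the avidin versions alongside, choosing by separation of known positive and negative sera. Anti-His staining confirms attachment, but checking folding needs a conformation-dependent antibody.

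4. Couple one batch per antigen for the whole study. At 1,000 beads per region per well, 1,500 sera in duplicate need about five million beads, including controls, repeats and losses. That uses at most 25 µg at these loadings. Confirm in the pilot that you count at least 50 beads per region.

5. Immediately freeze each region in single-run aliquots at −80 °C in the dark, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Weeks in the fridge can push signals up or down for less stable proteins, especially biotinylated ones. Thaw once and mix on the day. Check each antigen in the pilot by titrating positive serum on beads frozen or refrigerated for 24 hours. If the curves do not overlap, couple that antigen fresh in smaller batches.

6. Start with serum at 1:200 and PE anti-human IgG at 2 to 4 µg/mL. Include a blank bead, an irrelevant His-tagged protein from the same host and, if applicable, an avidin-only bead.

If a protein with no biotinylated version loses reactivity, try capture on anti-His beads. Run it separately, since it can dissociate and move between capture beads.

Before starting, freeze single-use high, low and negative serum pools for every plate, and keep one detection lot and PMT setting. Charting each antigen will then reveal drift early. Frozen bead life is uncertain beyond about six months, so keep spare protein frozen, check against a small fresh coupling then, and bridge any replacement batch side by side.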